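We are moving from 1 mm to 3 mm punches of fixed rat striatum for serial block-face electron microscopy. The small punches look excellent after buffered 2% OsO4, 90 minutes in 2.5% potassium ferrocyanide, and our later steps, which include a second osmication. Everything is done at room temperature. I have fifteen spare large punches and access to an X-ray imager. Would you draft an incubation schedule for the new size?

The ferrocyanide time needs the most attention. This bath can strip osmium from the outside of a punch before it has acted on the middle. Keeping 90 minutes risks a gradient, but extending it by formula ignores what happens to the surface, and very long exposure at room temperature can break tissue apart.

There is no agreed ceiling. Some labs see damage after about 12 hours, yet 17–22 hours followed by further osmium can stain 2 mm brain blocks evenly. If you find a protocol validated for punches like yours, use all of it, including the later osmium. Otherwise, proceed as follows.

1. Estimate the first osmication from t₂ = t₁(x₂/x₁)², where t is time and x is depth. A 4 mm punch takes about 22 hours, so yours should take 22 × (1.5/2)², or roughly 12 hours. Split one to confirm that the centre has blackened.
2. Place pairs of osmicated punches in buffered 2.5% ferrocyanide at room temperature for, say, 1.5, 6, 12, 18 and 24 hours.
3. Secure another in a sealed vial of that solution and record an X-ray projection about every minute. Correct for illumination and the bath's background, then plot absorption by depth and time to follow the loss of metal.
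4. Measure its height as well. Shrinking 2% in each dimension raises density about 6% with no metal gained.
5. Give every punch the same remaining treatment, including the second osmication.
6. Examine edge and centre by electron microscopy, since absorption cannot tell you whether membranes are distinct. Pallor at the rim or around vessels, or a crumbling surface, suggests too long a bath. Poor central contrast suggests too short a bath.

Write the shortest duration that gives adequate contrast throughout your imaging region into the schedule.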